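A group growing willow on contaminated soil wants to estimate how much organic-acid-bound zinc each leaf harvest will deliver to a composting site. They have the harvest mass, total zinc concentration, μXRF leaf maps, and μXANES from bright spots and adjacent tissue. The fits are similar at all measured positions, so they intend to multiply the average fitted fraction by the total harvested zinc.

The fraction they need follows from how the signal arises.

In thin tissue, background-subtracted fluorescence is roughly proportional to zinc per pixel. A usable spectrum requires some minimum count rate. Both bright spots and measurable adjacent points exceed that threshold, so their agreement does not constrain the chemistry below it.

Define w as the counts summed over all pixels in the sampled intensity range, divided by the total for a representative map. Let f be the species' fraction in that range, and f_rest its fraction elsewhere. Because amounts add,

f_bulk = w × f + (1 − w) × f_rest.

Since f_rest can run from 0 to 1, f_bulk lies between w × f and w × f + 1 − w. Suppose w = 0.3 and f = 0.2. The species could then account for 6% to 76% of harvested zinc. Additional similar points leave that interval just as wide.

The group should therefore measure f_bulk directly by bulk XANES on matched frozen leaves, compare it with the spots using identical standards and calibration, and multiply harvested zinc by the bulk fraction.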